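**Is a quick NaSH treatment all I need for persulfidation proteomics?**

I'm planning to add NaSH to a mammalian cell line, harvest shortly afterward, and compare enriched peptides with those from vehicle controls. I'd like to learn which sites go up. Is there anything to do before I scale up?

**Best answer:** First test NaSH against vehicle in your own line and assay, with Na₂S₄ as a positive control. A 30-minute, 200 μM sulfide pulse measurably increases almost no sites in HEK293 cells, while polysulfide increases nearly all quantified ones.

Labs disagree, though, and the reason is unknown. In several other cell types, sulfide salts boost total persulfidation after 1 to 24 hours.

If both donors fail, troubleshoot the assay. If only polysulfide works, explore other NaSH doses and times. If NaSH raises your signal, scale up.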